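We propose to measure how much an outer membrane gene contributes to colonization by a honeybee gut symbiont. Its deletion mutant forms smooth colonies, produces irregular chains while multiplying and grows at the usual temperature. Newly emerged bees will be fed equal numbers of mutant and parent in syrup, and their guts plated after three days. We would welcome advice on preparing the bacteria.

The proposal specifies everything from feeding onward, but nothing beforehand. Rearing conditions can leave a mark that a uniform assay doesn't remove. Diatoms raised with a little broth, for instance, give more colonies after DNA delivery than equal numbers raised without it, possibly because their physiology differs.

The relevant rearing condition here is culture age. Should the chains resolve when growth stops, fully grown cultures might flatter the mutant and make the gene appear minor. Stationary-phase inocula can hide large defects of shape mutants in mice, although the evidence is limited and bees may differ.

I recommend settling this by competing inocula from both phases. Establish each strain's growth curve, and photograph the cells actually fed. Give one group an exponential mixture and another a stationary mixture, with equal viable doses and equal time in syrup. Normalize recovered ratios to each mixture's plated ratio, and compare the log values before describing the gene as unimportant.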